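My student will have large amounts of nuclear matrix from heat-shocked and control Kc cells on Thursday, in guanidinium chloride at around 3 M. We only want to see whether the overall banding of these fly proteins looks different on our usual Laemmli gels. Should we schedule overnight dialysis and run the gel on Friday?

Run it on Thursday, because these extracts give readable profiles without dialysis. Have your student adjust both to 3 M, add one volume of 5× Laemmli buffer to four of sample, boil and load. Expect clumps in the wells, where guanidinium precipitates the detergent. Keep to 80 V until the clumps have formed and the blue front is inside the stacking gel. Then turn off the current, rinse the clumps out, replace the gel compartment's buffer and carry on.

An unknown share of protein may leave with them, so measuring changes would require a recovery check. For overall banding, drop the dialysis.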